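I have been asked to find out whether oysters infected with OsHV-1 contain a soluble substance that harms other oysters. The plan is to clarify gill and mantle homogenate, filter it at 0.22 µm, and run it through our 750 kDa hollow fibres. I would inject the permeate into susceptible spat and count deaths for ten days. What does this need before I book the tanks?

Deaths in this assay come from everything in the syringe, including any virus. A 750 kDa module passes about 5% of OsHV-1 genomes, and that twentyfold lower dose still kills injected susceptible oysters. Two million genomes would become a hundred thousand, so I could easily credit a soluble substance with viral deaths.

Our make may behave differently, so I need a pilot. I'll run about 10 ml of undiluted feed, restore the fractions to the starting volume, and use qPCR on feed, retentate and permeate to calculate genomes per animal. Spat will get 100 µl of permeate, feed or seawater. I'll follow survival and test survivors by qPCR.

Material passed through 750 kDa and then 500 kDa carries at most a trace signal and doesn't kill. I can't assume that of 500 kDa alone, which would face twenty times more virus. If I only wanted the concentrate, either would do, and recovery would decide.

I'll order the second module and pilot the pair before booking the main experiment.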